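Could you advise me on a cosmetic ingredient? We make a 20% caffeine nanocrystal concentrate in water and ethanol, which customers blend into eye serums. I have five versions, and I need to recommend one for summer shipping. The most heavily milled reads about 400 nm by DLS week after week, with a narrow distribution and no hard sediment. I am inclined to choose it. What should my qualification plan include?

Suppliers commonly qualify on steady DLS readings, but those can persist while occasional needles grow and go unsampled. Caffeine dissolves appreciably in your vehicle, and tiny crystals dissolve best, supplying material to larger ones. Heavy milling followed by a hot lorry could be your worst combination.

Make optical microscopy the deciding test. Shake freshly made samples, mount them neat under a coverslip, and photograph a set number of fields at 200× and 500× before any drying occurs. Needles exceeding 2 µm disqualify a version at the outset. Hold the survivors in closed vials for ten days, at both ambient temperature and 40 °C, and reinspect. Continue DLS, using caffeine-saturated vehicle filtered at 0.1 µm as diluent, but never let it overrule a needle.

Recommend a version only if it stays free of needles in separate preparations and in the serum itself. Should all five fail, ease the milling and increase the steric polymer. Support for this screen is narrow, so let your own slides show whether finer is worse for caffeine. Shelf life needs longer testing.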